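Implant makers graft water-loving polymer chains onto hydrogels to keep scar tissue away. Very short chains can succeed, whereas a thick growth wets perfectly and scars worse than bare gel, probably because it is rough. More of a helpful treatment need not bring more benefit.

**Exercise**

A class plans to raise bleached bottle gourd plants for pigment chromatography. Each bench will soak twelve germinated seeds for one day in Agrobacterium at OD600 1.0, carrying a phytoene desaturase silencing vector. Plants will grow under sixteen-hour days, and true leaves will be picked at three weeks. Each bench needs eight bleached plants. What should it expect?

**Solution**

Notice that a concentrated treatment is being applied for a long time. Under such conditions, side effects can grow until they cancel the intended gain. The crowded suspension is the counterpart of the thick coating: it looks thorough, yet can deliver less. Anyone assuming that plentiful bacteria will silence nearly every seedling will overestimate the harvest. The resemblance is only in the pattern, since the cause in seedlings is unsettled.

For bottle gourd in particular, a day at OD600 1.0 silences roughly a quarter of seedlings, so expect about three per bench. Silencing peaks near 0.4, where most should bleach, although the evidence is thin. Mix two volumes of the planned suspension with three of inoculation buffer, and keep the simple one-day soak, without vacuum or surfactant. Treat empty-vector plants at 0.4 too, for the comparison pigments.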